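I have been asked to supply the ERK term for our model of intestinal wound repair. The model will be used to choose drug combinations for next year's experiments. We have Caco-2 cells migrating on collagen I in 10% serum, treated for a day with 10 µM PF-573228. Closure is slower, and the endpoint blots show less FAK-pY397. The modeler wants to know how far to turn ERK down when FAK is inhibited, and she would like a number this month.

The usual approach would be to scale ERK down with FAK, softening the drop to allow for serum inputs. That only permits answers between zero and baseline, and the answer may lie above it. In Caco-2 cells under our conditions, this inhibitor can raise phospho-ERK within an hour and leave it roughly doubled at 24 hours, while pY397 and migration fall. I could hand her the wrong sign.

I cannot simply enter a doubling either. Results elsewhere are mixed, with phospho-ERK falling or staying level in some other cells, so I need our own measurement.

1. I will match the migration assay's dose, serum, coating, density and exposure schedule, and run a pilot to choose replicate numbers. Late ERK readings are likely to be the noisiest.
2. I will harvest at one hour and 24 hours, each with its own vehicle control. This matters most, because one time cannot stand in for the whole day.
3. I will blot phospho-ERK, total ERK, FAK-pY397 and total FAK in every sample. I will judge inhibition by pY397, since high phospho-ERK does not mean the drug failed.
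4. I will calculate fold change as (phospho/total in treated cells) divided by (phospho/total in vehicle), and use two-sided tests.
5. If the direction reverses between harvests, I will add intermediate times and compare closure over those intervals.
6. If ERK overshoots, I will run a dose series and an unrelated FAK inhibitor or a knockdown. A rise that persists would support an on-target effect. Lost negative feedback is an untested explanation, and off-target activity at 10 µM remains possible.

Today I will ask her to let the ERK term exceed baseline and vary with time. Until the last check is done, she should label it as a response to this drug at this dose.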